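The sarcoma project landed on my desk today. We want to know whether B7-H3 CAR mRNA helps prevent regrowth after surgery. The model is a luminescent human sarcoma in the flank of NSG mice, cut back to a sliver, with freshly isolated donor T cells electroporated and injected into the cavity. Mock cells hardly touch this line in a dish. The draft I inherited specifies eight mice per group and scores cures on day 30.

What will my controls do? The dish may mislead me, because unexpanded human T cells placed beside so little tumor can cure most or all mice. That expectation comes from limited glioblastoma evidence, but I can't afford to ignore it. Distinguishing 95% from 85% cures would take about 140 animals per group.

Timing gives me a better chance. Transient CAR activity should show during days 2–8, while control regression tends to start around day 8. My primary outcome will be the change in log light output from the postoperative scan, measured on days 2, 4, 6, and 8. Cures become secondary.

I'd also like to expand the cells for five days to reduce background clearance and graft-versus-host disease. The early window is best supported for two expanded doses, so I'll pilot our regimen with each donor, tracking CAR loss and mock regression before locking the analysis.

That pilot supplies the standard deviation σ. For a difference Δ, I need about 16(σ/Δ)² + 1 mice per group. Finally, I'll set a residual-signal cutoff, add saline and irrelevant-CAR groups, and require early separation from both cell controls.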